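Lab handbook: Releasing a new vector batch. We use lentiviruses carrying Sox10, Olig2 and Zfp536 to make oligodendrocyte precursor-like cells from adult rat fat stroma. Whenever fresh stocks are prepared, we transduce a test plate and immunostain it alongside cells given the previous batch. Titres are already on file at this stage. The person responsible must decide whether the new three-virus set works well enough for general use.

1. Include vector-only and Sox10-only wells. Sox10 by itself drives proliferation and O4 expression, so a batch with failed partner viruses could pass an O4 test.
2. Maintain transgene expression in serum-free medium with EGF, bFGF and PDGF-AA until weeks four and six. Converted cells first emerge at three to four weeks, so earlier testing could condemn good stock.
3. Fix in 4% paraformaldehyde for ten minutes, then stain nuclei and myelin-associated glycoprotein (MAG). The starting cells lack MAG, and it comes on unusually early. Skip MBP, MOG, CNPase and O1, which are detectable before transduction.
4. Set the threshold on vector-only wells and confirm that neither control stains widely. This local check matters because the supporting evidence is qualitative and from one laboratory.
5. Scan entire wells, since early colonies are sparse. Accept only MAG-positive cells with small bodies and branches, because branching alone can accompany incomplete conversion.
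6. Calculate 100 × accepted cells / intact nuclei, and count colonies too, since growth affects percentages. Release stock that clearly beats Sox10 alone and performs comparably to the previous batch.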